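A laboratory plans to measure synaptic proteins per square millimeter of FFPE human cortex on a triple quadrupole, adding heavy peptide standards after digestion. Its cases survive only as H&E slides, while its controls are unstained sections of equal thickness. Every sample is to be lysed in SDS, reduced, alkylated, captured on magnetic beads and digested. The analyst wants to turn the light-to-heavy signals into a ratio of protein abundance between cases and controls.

Let A be the true amount per area and Y the fraction recovered as peptide. Standards added after digestion cannot correct earlier losses, so the measured amount is A × Y. Hence:

Observed ratio = true ratio × R, where R = Y(stained) / Y(unstained).

Identical handling seems to guarantee R = 1. However, only the case lysates carry dye, and exposing H&E lysate to DTT and iodoacetamide can drive R down to about 0.2. An unchanged protein could then appear fivefold depleted, whichever instrument reads it.

If the loss arises when dye, most likely eosin, meets these reagents, later washes come too late. It follows that protein must be separated from the lysate beforehand. For both groups, bind untreated lysate to SP3 beads with 2.5 volumes of acetonitrile, and wash with two changes of 70% ethanol and one of acetonitrile. Transfer into 50 mM ammonium bicarbonate, reduce with 10 mM DTT, alkylate with 20 mM iodoacetamide, and digest. R should now lie near one.

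The chemistry remains a hypothesis and the evidence is narrow. Estimate R for each order from fluorometric peptide yields of adjacent stained and unstained sections from several controls.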